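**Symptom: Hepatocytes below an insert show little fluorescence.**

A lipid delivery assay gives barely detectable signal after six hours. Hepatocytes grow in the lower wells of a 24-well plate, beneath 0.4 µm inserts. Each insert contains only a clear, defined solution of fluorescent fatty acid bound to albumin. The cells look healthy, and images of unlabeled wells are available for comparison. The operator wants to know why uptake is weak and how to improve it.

**Assessment.** Pore size becomes a concern when donor cells release lipid in an unknown form, since large vesicles or droplets may stay above the membrane. That situation calls for a parallel test with unfiltered conditioned medium. In this assay the sole carrier is albumin, which is only several nanometers across and fits easily through the pores. Keep the inserts and troubleshoot delivery and detection in the ordinary way.

**Remedy.**

1. Confirm that the lower medium touches the membrane, and release any trapped bubbles.
2. Add the probe directly to hepatocytes at the concentration expected after both chambers mix. If these cells are also dim, check the probe stock, the ratio of fatty acid to albumin, and the microscope settings.
3. Measure fluorescence in both chambers of a cell-free well over time. Slow appearance below points to diffusion, while a falling total suggests that probe is sticking to the membrane or plastic.
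4. Extend the incubation if diffusion is limiting, or try another membrane material if adsorption is responsible. Then repeat the measurement with background subtracted.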